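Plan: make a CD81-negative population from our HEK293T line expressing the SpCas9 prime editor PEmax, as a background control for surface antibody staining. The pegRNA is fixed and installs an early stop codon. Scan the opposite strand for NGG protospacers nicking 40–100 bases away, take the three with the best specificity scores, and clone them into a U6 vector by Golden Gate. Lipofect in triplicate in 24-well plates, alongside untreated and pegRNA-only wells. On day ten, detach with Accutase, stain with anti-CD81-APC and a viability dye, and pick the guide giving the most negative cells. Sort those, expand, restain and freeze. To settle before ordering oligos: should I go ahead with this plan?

Nicking the opposite strand 40–100 bases away can raise prime editing efficiency, but it also produces indels, and antibody staining cannot distinguish those from your intended stop. That would matter if you needed a precise allele. For a staining background control, a frameshift that removes CD81 serves equally well, so ranking guides by negative cells selects for the property you need. There is little reason to restrict yourself to guides that recognize only the edited sequence.

Copy number could limit the yield, since HEK293T is aneuploid and every expressed CD81 allele must be disrupted. Partly edited cells should remain positive or dim, however, and sorting can recover even a modest fully negative fraction. The line's weak mismatch repair favours prime editing, and the pegRNA-only wells will show whether the extra nick helps.

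Existing CD81 could linger after editing, but ten days of division and turnover should dilute it substantially. False negatives from detachment also seem unlikely, because Accutase is gentle and your untreated wells would reveal epitope loss. The viability dye removes dead cells with misleading staining.

A truncated protein could conceivably retain antibody binding, but the usual CD81 antibodies recognize the large extracellular loop, downstream of an early stop, and cells that still bind yours would be excluded in the sort. Contaminating positive cells could expand afterwards, which your restain before freezing should catch. Keeping a population also limits the influence of any one clone's off-target changes.

I am fairly confident that these risks are either covered or irrelevant to the intended use. Order the oligos and go ahead as planned.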